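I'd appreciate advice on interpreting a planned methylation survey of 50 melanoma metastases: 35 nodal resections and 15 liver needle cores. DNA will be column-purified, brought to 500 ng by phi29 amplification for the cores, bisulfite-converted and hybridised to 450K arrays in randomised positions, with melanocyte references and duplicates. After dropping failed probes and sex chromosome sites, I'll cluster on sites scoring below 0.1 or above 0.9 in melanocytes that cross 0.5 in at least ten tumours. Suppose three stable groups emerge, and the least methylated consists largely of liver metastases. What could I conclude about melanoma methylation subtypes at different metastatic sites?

You could conclude nothing about site-specific subtypes, because the low group would almost certainly be an amplification artefact. Phi29 copies DNA using unmethylated cytosine, so the amplified cores will read as largely unmethylated after bisulfite conversion. Randomising positions handles chip effects, but cannot fix a step applied only to liver samples. Fifteen cores also exceed your ten-tumour threshold, so the filter will select the erased sites and reinforce a stable, false cluster.

Skip phi29 and bisulfite-convert native DNA, using the same input and a protocol suited to small amounts for both tissues. If only amplified core DNA remains, analyse the 35 nodal samples alone.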